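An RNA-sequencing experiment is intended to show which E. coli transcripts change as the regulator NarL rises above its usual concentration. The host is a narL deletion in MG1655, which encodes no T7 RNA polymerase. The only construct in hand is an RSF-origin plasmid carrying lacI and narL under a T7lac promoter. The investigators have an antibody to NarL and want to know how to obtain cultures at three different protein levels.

Start from what sets protein abundance. At steady state, P = N × r × f × b / k, where N is plasmid copy number, r is the unrepressed transcription rate per copy, f is the fraction LacI permits, b is proteins made per transcript, and k is the rate constant for dilution and decay.

Predicting no expression assumes that r is zero without T7 polymerase. Predicting a fixed leak assumes that the remaining transcription escapes LacI. But if host polymerase occasionally transcribes through the operator, IPTG raises f, and a large N multiplies the result. P can then exceed the few hundred molecules typical of many regulators. This mechanism is unproven and the behavior may not generalize, so P must be measured.

The procedure follows. Transform the existing plasmid and grow cultures with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Immunoblot at one density beside MG1655, normalizing to total protein. Sequence cultures at three doses giving distinct above-native levels, each with an empty-vector partner. Subclone only if the blot offers no suitable range.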